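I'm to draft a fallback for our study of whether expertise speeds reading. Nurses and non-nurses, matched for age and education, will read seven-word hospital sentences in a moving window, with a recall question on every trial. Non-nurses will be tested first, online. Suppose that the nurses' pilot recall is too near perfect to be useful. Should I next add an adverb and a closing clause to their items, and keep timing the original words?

People will ask whether the nurses are simply better educated, but the matching takes care of that. I keep returning to something else: I'd be adjusting difficulty for one group by giving it more material, while trusting a second measure to stay put. When people set their own speed, a larger assignment may change how they spend time on every part of it.

I'd be aiming at recall and moving reading time as well. Only nurses would get the longer items, so any resulting quickness would look exactly like the expertise advantage we hope for.

And quickness is what I should expect, odd as it seems. Longer sentences can lower recall while their original words go by about a quarter faster. Perhaps the longer mask prompts readers to economise, though that is only a hypothesis, and I can't assume the same size in nurses.

So I'll move the nurses' pilot ahead of all main testing. If it shows a ceiling, both groups get the extended sentences, with equal trial counts and the same probe mix. If any non-nurses have finished the short version by then, I'll recruit replacements to read the long one.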